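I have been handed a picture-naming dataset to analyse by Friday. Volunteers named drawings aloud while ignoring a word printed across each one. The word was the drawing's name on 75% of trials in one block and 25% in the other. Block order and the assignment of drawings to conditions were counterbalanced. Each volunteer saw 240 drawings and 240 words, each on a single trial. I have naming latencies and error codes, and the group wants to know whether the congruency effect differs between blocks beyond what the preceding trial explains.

No word is shown to anyone twice, and that settles my choice of model. If a handful of words kept returning, each would bring back the response from its latest appearance, even several trials earlier. That would especially favour congruent trials in the mostly congruent block, and previous-trial covariates would miss it. I would then have to code whether the retrieved and required responses matched. Labs disagree on how much this explains, so it needs testing wherever words recur.

Here there is no earlier appearance to look up, and the match variable would be undefined on every row. A quick count of words per volunteer will confirm that the logs follow the design.

So I will do the ordinary analysis. I will remove block openers, errors and trials after errors, and code the predictors as ±0.5. Then I will fit `latency ~ cong * block_type + cong * prev_cong`, with random effects for volunteers and drawings, and check whether block order matters. The group gets the congruency-by-block estimate and its confidence interval.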